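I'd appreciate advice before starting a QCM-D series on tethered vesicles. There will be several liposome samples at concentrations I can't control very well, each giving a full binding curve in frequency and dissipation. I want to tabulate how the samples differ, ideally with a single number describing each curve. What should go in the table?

Tethered liposomes follow approximately ΔD ∝ |Δf|^0.85, so ΔD/|Δf| is some 40% larger at one tenth of the signal. Both endpoint ratios and linearly extrapolated intercepts can therefore confuse the amount bound with vesicle properties.

Make your main column ΔD at a common |Δf|, one that lies well above noise and within every curve. Zero both channels just before binding, and keep buffer, tether, overtone, frequency normalization and size alike, except for whichever you are studying.

A whole-curve number needs a stability check. Split the |Δf| range into lower and upper parts. In each, fit the slope of log ΔD against log |Δf|, the linear intercept of the ratio, and a in ΔD = a|Δf|^β, fixing β for all samples, initially at 0.85. Repeat after shifting the baseline by its observed drift.

If the intercept holds steady and the slope approaches 1 at low signal, keep the intercept. If the samples share a slope below 1 and a holds steady, try a first, stating its exponent, units and fitted range. If neither holds, tabulate only the common-shift values.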